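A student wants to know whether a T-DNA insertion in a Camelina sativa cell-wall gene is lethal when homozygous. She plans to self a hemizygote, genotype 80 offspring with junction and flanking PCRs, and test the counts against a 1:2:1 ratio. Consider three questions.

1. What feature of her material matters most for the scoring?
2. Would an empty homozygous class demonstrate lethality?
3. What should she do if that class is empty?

1. Camelina is hexaploid. With both target copies interrupted, flanking primers can amplify a same-sized related locus, even though they read correctly in hemizygotes.

2. No. Living homozygotes could be counted as hemizygotes, as happens at one Camelina site.

3. She should sequence each two-band plant's flanking and junction products, plus a wild-type flanking product, and compare bases that distinguish the copies. Off-target bands call for new primers and a recount. If a dozen or more carriers all read on target, lethality remains unproven. She should suspect an abnormal insertion and try another.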